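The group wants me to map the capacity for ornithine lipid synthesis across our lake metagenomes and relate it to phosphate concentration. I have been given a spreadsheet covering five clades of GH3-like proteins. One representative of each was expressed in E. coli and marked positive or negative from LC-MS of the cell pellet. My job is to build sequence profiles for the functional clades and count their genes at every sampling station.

My map will inherit every mistake in those labels, and the negatives are unsafe. An active GH3-like enzyme can produce nothing detectable inside E. coli, perhaps for want of free fatty acid. Dropping its clade could distort the whole phosphate relationship.

Before building profiles, I will have all five retested as crude lysates. Each 200 µL reaction needs 100 µL extract, 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂, ornithine (1 mM is an untested first choice) and fatty acid sonicated with Triton X-100. After 30–60 minutes at 30°C, we will extract the lipids for LC-MS.

Palmitate must get its own reaction beside 3-hydroxypalmitate. Offering only the natural-looking hydroxy acid could give such faint signals that I would mislabel clades again.

A positive will require acyl-ornithine that is absent from vector controls and depends on added ATP, magnesium and fatty acid. Remaining blanks will be marked unresolved, since conditions drawn from one enzyme may not suit all. Even positive clades indicate only potential until native deletions support their role.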